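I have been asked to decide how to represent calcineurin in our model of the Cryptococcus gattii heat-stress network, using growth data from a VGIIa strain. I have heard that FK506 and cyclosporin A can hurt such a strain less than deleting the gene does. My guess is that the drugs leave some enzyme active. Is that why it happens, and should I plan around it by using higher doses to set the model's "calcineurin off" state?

I should plan around the gap, but I cannot claim to know its cause. It does occur on agar at 37°C in at least one tolerant strain, more convincingly for FK506 than for cyclosporin A. Leftover activity is one possibility. Another is that deletion removes the whole protein before heat arrives. Spot assays will not decide between them, so residual activity stays out of the model.

I will define "off" with two independent deletion mutants, compared with their parent at 24°C and 37°C alongside a sensitive strain and its mutants. I need agar and shaken liquid, because the known strain really does depend less on calcineurin than sensitive strains on plates, while its mutants are about as impaired as theirs in broth.

A higher dose is only something to try. I can test vehicle, standard and higher soluble doses, with and without pretreatment, accepting one only if the parent falls to the untreated mutant's level and the mutant gets no worse at either temperature.

I will build the model on the mutants, with separate agar and liquid entries.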